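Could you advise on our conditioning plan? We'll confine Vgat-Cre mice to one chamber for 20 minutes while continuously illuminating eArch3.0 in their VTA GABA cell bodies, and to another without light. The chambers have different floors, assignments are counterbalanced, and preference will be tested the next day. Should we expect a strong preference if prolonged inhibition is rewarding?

Reply: An innate liking for one floor would be the standard objection, but counterbalancing covers it.

You are, though, equating how long a treatment is applied with how long it works. Organisms often slip out from under a steady influence. Fruit flies whose egg development has stalled in the cold can restart it without being warmed. If your neurons similarly restart under light, preference could be weak even though prolonged inhibition would be rewarding.

I therefore wouldn't count on a strong result. In these cells eArch3.0 can lose effect within a minute, however well brief pulses work, while eNpHR3.0 can last half an hour. Use eNpHR3.0 at about 10 mW. The cause is unresolved and other groups' findings are mixed, so let us record pilot mice for the entire confinement, comparing against unlit confinement, to check that late suppression matches early suppression.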